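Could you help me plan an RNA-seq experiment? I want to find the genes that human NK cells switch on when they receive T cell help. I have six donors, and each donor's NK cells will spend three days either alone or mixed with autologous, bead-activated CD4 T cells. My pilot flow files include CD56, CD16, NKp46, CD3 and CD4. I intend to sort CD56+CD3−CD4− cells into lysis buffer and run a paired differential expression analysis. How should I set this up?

Change the sort first, because no analysis can recover cells sent to waste. Contact with activated T cells can leave NK cells carrying CD3 and a little CD4. Since help also depends on contact, your gate probably removes responders and shrinks your fold changes.

1. Label the NK cells in both arms with CFSE before culture, and keep T-only wells.
2. At harvest, separate conjugates with EDTA and pipetting. Avoid magnetic CD3 depletion, which may remove the same cells.
3. Sort live, dye-positive singlets with NK markers, allowing for dye dilution. Include CD3-dim and CD4-dim cells, rejecting those as bright as neighbouring T cells.
4. Aim for at least 95–98% NK cells by label or NK markers, with under about 0.5% T cells or conjugates.
5. Sequence these samples and run your paired comparison.

The effect on expression is reasoned and not established, so collect a separate CD3-dim fraction in a pilot. Confirm single cells by microscopy, and compare its CD5, CD4 and CD40LG transcripts with sorted T cells. Borrowed protein should bring little RNA.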